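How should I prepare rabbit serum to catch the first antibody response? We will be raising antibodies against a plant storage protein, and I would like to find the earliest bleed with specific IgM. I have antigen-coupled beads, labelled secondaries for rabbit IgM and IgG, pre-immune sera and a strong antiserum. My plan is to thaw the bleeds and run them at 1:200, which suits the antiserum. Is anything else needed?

Compare that preparation with heated serum at low dilution before committing your samples.

In mouse serum, active complement suppresses bead signals roughly two- to tenfold at 1:20. Strong samples stay positive, but weak IgM reads negative, making the response seem to begin later. Dilution recovers abundant IgG, yet it fails to recover weak IgM and lowers early IgG further. A dilution chosen with a strong antiserum can therefore miss the very bleeds you care about, even while that antiserum works as a control.

This is known for pooled C57BL/6 sera with one viral antigen on Luminex beads, and it isn't established that it carries over to rabbits and your protein. Labs also get differing results, so test it in your own assay.

1. Choose several early bleeds that you expect to be weak, along with pre-immune sera as known negatives. Include your strong antiserum as usual.
2. Split each serum into two aliquots.
3. Heat one aliquot once at 56°C for 30 minutes to inactivate complement, then dilute it 1:20.
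4. Leave the other unheated and dilute it to your usual 1:200.
5. Run both sets on one plate, measuring IgM and IgG.
6. Set separate cutoffs for each antibody class in each preparation, using the matching negatives. Heating raises cutoffs in the mouse assay, so applying an unheated cutoff to heated samples risks false positives.
7. Compare how clearly the weak bleeds separate from their own negatives. Higher fluorescence alone is not enough, because the negatives may rise as well.

If heating at 1:20 gives clearer separation, your usual preparation is losing sensitivity. In that case, run the whole series heated at 1:20 and take the first bleed above the heated IgM cutoff as your earliest detectable response.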